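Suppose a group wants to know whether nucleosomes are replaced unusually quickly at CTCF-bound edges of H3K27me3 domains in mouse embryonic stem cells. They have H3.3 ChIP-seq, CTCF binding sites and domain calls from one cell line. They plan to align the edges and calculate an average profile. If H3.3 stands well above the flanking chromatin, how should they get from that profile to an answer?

Most people would divide the H3.3 peak by the flanking signal and call the ratio a relative turnover rate. To see what that assumes, consider how the signal is built.

H3.3 signal roughly reflects the number of nucleosomes present, multiplied by the fraction carrying H3.3, multiplied by how efficiently the assay recovers them. The fraction carrying H3.3 depends on both deposition and removal. A high signal can therefore arise without faster replacement, and the ratio cannot separate these contributions.

Metabolic labeling marks newly made histones, so it carries information about recent incorporation. Its signal can also depend on how many nucleosomes occupy a position, which is why density belongs beside it.

The distinction has practical consequences in Drosophila S2 cells. There, site-averaged low-salt H3.3 peaks where labeling dips at dCTCF-bound H3K27me3 boundaries and several other classes, while the two rise together at GAGA factor sites. That mismatch is not established for mouse CTCF sites or other H3.3 assays, so the group should check the proxy in its own cells.

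1. Obtain metabolic labeling of new histones, such as CATCH-IT, and a nucleosome density profile from the same stem cells.

2. Group the domain edges by proteins bound within 1 kb, since an overall average can hide classes that behave oppositely.

3. Align each group on the edge, with all the active sides facing one way.

4. Average H3.3, labeling and density over the same positions, including both flanks.

5. Compare the directions. If both H3.3 and labeling rise, H3.3 is a reasonable guide to the direction of labeling in that class. If only H3.3 rises, do not use it to infer turnover there.

The group should report its ChIP peak as H3.3 enrichment and build the replacement argument on the stem cell labeling, displayed with density.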